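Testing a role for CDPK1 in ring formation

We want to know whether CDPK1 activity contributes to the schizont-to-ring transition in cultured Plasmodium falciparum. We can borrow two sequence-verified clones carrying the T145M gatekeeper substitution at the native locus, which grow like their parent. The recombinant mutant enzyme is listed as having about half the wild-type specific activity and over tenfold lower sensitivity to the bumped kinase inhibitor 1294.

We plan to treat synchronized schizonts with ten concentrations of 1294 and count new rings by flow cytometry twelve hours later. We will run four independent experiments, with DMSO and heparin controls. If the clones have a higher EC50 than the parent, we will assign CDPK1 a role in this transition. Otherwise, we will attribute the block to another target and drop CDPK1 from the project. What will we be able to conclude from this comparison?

The mutant enzyme differs from wild type in two ways, since it resists 1294 and is also only half as active. The clones have lived with that enzyme through selection and expansion. Their normal growth could mean that half the activity is plenty, that CDPK1 is unimportant, or that they have adapted by leaning on another kinase. Sequence verification and growth rates make a wrong allele or general sickness unlikely, but cannot separate those explanations.

That matters because 1294 exploits a small gatekeeper residue, and CDPK1 is not the only schizont kinase with one. PKG also has a threonine there, is required for egress, and acts upstream of calcium signaling. If 1294 blocks PKG at similar or lower concentrations, protecting CDPK1 will rescue few rings even if both kinases are needed. If the clones have also become more dependent on PKG, their EC50 could actually fall. I can't tell whether they have adapted, but the risk is credible.

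Ten concentrations and four experiments should resolve a substantial shift, while DMSO and heparin cover solvent effects and background in the ring gate. Measurement is therefore a lesser worry. The difficulty is that the curve mostly reports the most sensitive necessary target, and can hide any others behind it.

A reproducibly higher EC50 in both clones would be good evidence that CDPK1 inhibition contributes to the block, even if the shift is well below tenfold. An unchanged or lower EC50 would suggest that another target limits ring formation in the clones, while leaving the role of CDPK1 in the parent open. I am confident that this outcome would not justify dropping it.

Run the comparison, but change the rule for a negative result. If the clones are not more resistant, remove CDPK1 conditionally within a single cycle, confirm that the protein is lost, and count rings before deciding its future. That tests its contribution without relying on the drug's selectivity or allowing much time for adaptation.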